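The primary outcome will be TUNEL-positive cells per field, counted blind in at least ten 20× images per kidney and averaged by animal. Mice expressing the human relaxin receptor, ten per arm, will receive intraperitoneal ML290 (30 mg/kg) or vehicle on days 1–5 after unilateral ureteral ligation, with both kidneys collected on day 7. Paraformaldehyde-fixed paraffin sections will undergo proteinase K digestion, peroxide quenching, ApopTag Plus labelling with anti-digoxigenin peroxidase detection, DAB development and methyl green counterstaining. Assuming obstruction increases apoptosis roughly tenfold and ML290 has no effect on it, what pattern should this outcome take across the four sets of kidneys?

Kidney offers several sources of unwanted brown staining, but your method handles the main ones. Digoxigenin detection avoids its abundant endogenous biotin, and peroxide quenches the peroxidase activity of blood cells. The conjugate could still stick to brush borders or casts, but that usually looks diffuse or luminal, unlike discrete nuclei against methyl green. It is unlikely to add many counts, and a section without TdT would reveal it.

Excessive proteinase K or peroxide treatment can also expose or introduce DNA ends, which matters in nuclease-rich tubules. False positives equal to the true baseline would compress a tenfold rise to about 5.5-fold. Hiding it would take many times that background, which should be obvious as widespread staining of normal-looking contralateral nuclei and is unlikely with prompt fixation and standard incubation times.

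Obstruction also changes what a field contains. Dilated tubules reduce nuclear density, while infiltrating cells increase it and some necrotic cells will label. These effects may shift the fold change, but are unlikely to approach tenfold, and should be similar between arms unless ML290 markedly changes the architecture.

You should see few positive cells in the contralateral kidneys of both arms, and a large, similar increase in the obstructed kidneys of both arms. Expect something of the order of tenfold, without requiring that exact ratio. With kidneys paired within animals, that means a strong effect of obstruction, with no ML290 effect or interaction beyond sampling variation.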